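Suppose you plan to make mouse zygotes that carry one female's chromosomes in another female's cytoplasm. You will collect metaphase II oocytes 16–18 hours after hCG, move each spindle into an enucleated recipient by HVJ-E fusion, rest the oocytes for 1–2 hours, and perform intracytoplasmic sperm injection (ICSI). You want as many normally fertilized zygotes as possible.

**What can this schedule cost?**
Some reconstructed oocytes resume meiosis before sperm arrives. Normal fertilization is roughly 20 percentage points lower than when injection comes first.

**Which schedule avoids that loss?**
Inject the intact recipient, then immediately remove its spindle and fuse in the donor's. Fertilization stays near ICSI-only levels.

**How should you choose between them?**
Results differ between labs, so divide age-matched oocytes among both orders and ICSI alone over several sessions. Compare the fraction of survivors with two pronuclei and a second polar body, and adopt injection first if it consistently wins.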